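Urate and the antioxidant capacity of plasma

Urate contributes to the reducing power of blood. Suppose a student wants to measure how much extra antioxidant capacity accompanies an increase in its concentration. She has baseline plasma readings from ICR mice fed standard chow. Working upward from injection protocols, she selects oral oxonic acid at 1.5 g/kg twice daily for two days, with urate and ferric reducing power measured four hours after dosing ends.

She should first pilot the regimen against saline, measuring urate at one, two, four and eight hours, because injection responses transfer poorly and oral results differ among laboratories. Her schedule can leave four-hour urate essentially unchanged, providing no increase to study. Even supplementing each dose with 1.5 g/kg inosine produces only about 120 µM. In Kunming mice, however, potassium oxonate alone, given orally at 250 mg/kg daily for a week, can elevate urate, with kidney injury. Antioxidant measurements should wait until her own pilot shows a rise.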